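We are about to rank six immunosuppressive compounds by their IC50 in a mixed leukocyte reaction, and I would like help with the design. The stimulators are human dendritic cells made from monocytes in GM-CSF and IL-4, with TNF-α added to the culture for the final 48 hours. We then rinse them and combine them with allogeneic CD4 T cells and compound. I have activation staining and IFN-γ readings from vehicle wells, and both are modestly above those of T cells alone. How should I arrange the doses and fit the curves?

Remove IL-4 before you add TNF-α, and establish a new vehicle baseline before testing any compound. IL-4 opposes TNF-α-driven maturation, lowering CD86 and HLA-DR, and the resulting cells may elicit only a third to a half as much IFN-γ. Your final rinse comes after that has happened. Extra replicates would improve precision, but would not restore the signal your curves need.

1. At the end of differentiation, recover the immature cells, including those in suspension, and centrifuge away the spent medium.
2. Wash two or three times in large volumes of RPMI without cytokines. Be thorough, because carryover of even 1 ng/mL IL-4 impairs CCR7 induction.
3. Give the cells 48 hours in fresh RPMI with 10% serum, 20 ng/mL TNF-α and 1000 U/mL GM-CSF. They remain viable dendritic cells for this long without IL-4.
4. For your first donors, also prepare immature cells and cells matured with IL-4, and compare the T cell responses. The evidence for withdrawal is limited to serum-containing cultures from one laboratory, so confirm the benefit in your hands.
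5. Check identity with CD1a and DC-SIGN. Judge maturation by CCR7 and CD25 together with CD83, since CD83 alone can pass incompletely matured cells.
6. Rinse the stimulators as you do now, and titrate them against a fixed number of T cells. Choose a ratio that gives a strong response below the plateau.
7. Test about eight threefold dilutions of each compound in triplicate, keeping solvent constant. Put vehicle and T-cell-only wells on every plate, and monitor viability.
8. Calculate percent response as 100 × (treated − T cells alone) / (vehicle − T cells alone), and fit a four-parameter logistic curve against log concentration.

Run all six compounds on the same donor pair, then repeat with other pairs to see whether the ranking holds.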